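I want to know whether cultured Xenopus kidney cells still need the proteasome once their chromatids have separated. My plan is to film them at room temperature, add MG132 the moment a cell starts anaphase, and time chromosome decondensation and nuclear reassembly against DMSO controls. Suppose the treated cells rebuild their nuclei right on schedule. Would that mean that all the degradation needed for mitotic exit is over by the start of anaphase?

It could just as well mean that my drug wasn't working yet. Drosophila S2 cells at 25°C exit despite 20 µM MG132 added at onset, probably because inhibition builds too slowly, yet those entering anaphase 30–60 minutes after dosing arrest there for hours. Human U2OS and hTERT-RPE1 cells at 37°C do arrest with onset dosing. My frog cells could go either way, so I need a pilot.

I'll mark many metaphase cells, dose them alongside a vehicle dish, and plot each cell's fate against the minutes from addition to anaphase onset. Arrest means chromatids staying separated and condensed long after controls exit. I'll score whole movies, since arrested cells can slip back to a metaphase-like state.

If cells dosed right at onset arrest, my schedule stands. Normal exits at short intervals and anaphase arrests at longer ones would confirm a lag and give me my window. With only metaphase arrests, I'll try dosing single cells at onset. With no arrests at all, I'll check the stock and dose. The pilot goes first, and it sets my lead time.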